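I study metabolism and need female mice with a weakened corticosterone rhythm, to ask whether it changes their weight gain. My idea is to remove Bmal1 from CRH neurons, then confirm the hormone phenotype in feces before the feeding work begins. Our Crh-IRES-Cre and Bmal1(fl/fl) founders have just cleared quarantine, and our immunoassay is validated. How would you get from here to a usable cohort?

Build the cohort with two copies of Cre. The customary single copy can leave BMAL1 in paraventricular CRH neurons and corticosterone cycling normally, so your feeding study would lack its intended manipulation.

1. Cross the founders and keep Crh(Cre/+); Bmal1(fl/+) pups. Mate these to Bmal1(fl/fl) mice and keep Crh(Cre/+); Bmal1(fl/fl) pups. Intercross those to obtain one quarter Crh(Cre/Cre) knockouts, with the remainder serving as controls.

2. Genotype for both the wild-type and knock-in Crh alleles, since Cre detection alone cannot separate one copy from two.

3. Raise Crh(Cre/Cre); Bmal1(+/+) females by intercrossing double heterozygotes. They reveal any effects of the insertion itself. Check their rhythms, activity, weight and CRH neuron counts, and do not proceed with homozygotes if they are abnormal.

4. Verify deletion before scaling up, because the evidence is thin, comes from males and varies among labs. Give intraventricular colchicine to floxed females with one or two copies, perfuse 24 hours later, and co-stain CRH and BMAL1. Knockouts should have normal numbers of CRH neurons that lack BMAL1, while adjacent cells and the suprachiasmatic nucleus retain it.

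5. Habituate separate animals to the collection cages for a week. After one day of darkness, collect feces every four hours for three more dark days. A light cycle could drive these neurons and hide the defect.

6. For each mouse and day, divide mean corticosterone at circadian times 10–18 by the mean at 22–6, with 12 as subjective dusk. Apply a Rayleigh test to peak times, since averaging makes scattered peaks look flat. If females resemble males, expect about half the normal amplitude, irregular peaks and unchanged troughs.

7. Pool control genotypes only if they all retain BMAL1 and have similar rhythms.

This cross also reaches CRH cells elsewhere, so attributing a weight effect to the paraventricular nucleus would require local manipulation.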